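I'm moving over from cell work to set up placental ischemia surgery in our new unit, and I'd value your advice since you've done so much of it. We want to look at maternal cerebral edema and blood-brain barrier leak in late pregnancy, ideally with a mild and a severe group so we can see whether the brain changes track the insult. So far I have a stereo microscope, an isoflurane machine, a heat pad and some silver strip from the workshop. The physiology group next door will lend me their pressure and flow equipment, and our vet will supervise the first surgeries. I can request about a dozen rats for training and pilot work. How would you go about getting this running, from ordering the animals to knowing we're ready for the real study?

I'd establish the standard reduced uterine perfusion pressure (RUPP) model first as your severe group, since its clip nearly stops aortic flow on placement, then add a milder group.

1. Get approval and order timed-pregnant Sprague Dawleys, about 200 to 250 g, in small batches arriving a week before surgery. Confirm how the supplier counts gestation.
2. Fold deburred silver clips around feeler gauges, using 0.203 mm for the aorta and 0.100 mm for the ovarian vessels. For the mild group, make 0.38, 0.43 and 0.48 mm aortic clips too.
3. Practise on cadavers, then use two dams for terminal training, measuring distal pressure and flow for ten minutes before and five after each aortic clip. Start near 0.43 mm for an acute flow reduction of 35 to 40%, and adjust, as the right gap depends on dam size and clip design.
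4. Pilot six RUPP dams and four shams on day 14, using about 2% isoflurane, buprenorphine and local bupivacaine. Clip the aorta just above its bifurcation and both ovarian supplies to the uterus, keeping the horns warm and moist. Check hindlimbs, weight and bleeding twice daily.
5. Place carotid catheters on day 18, then record conscious pressure, fetal weights and resorptions on day 19.
6. Pilot wet-to-dry brain water in one hemisphere and tracer leak in the other. Use femoral catheters only for dosing, since pressure there is below the clip. Carotid ligation can confound brain results, so ideally use separate brain cohorts later.

You're ready when surgery takes under 30 minutes, most litters survive, and RUPP dams show smaller fetuses and pressures roughly 20 mmHg above shams. Validating the mild group will need more animals, and a wider clip may not produce the same hypertension.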